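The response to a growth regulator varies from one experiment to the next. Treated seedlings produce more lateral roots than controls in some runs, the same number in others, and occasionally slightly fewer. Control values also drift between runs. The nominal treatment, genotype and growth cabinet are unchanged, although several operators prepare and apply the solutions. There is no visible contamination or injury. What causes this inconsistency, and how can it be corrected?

My best bet is that operators are delivering different doses, through differences in dissolving, diluting or storing the regulator, or adding it to agar that is too hot. Many regulators promote lateral roots over a narrow range and inhibit above it. Make one stock, freeze single-use aliquots, and follow one written method, adding it to agar at about 50°C and matching solvent in the controls.

Drifting controls suggest that the seedlings or conditions also vary. Use one seed lot and medium batch, fix the agar volume and sealing method, transfer seedlings of matching age and root length, and randomise plate positions. Scoring may differ too, so count emerged laterals from coded scans on a fixed day. Record primary root length, since shorter roots can hide an increase in lateral density.

To separate these causes, first sort your old results by operator and stock age. Then have each operator test their own solution, a shared solution and a solvent control on the same day, with about five plates each. Differences that disappear with the shared solution implicate preparation, while those that persist implicate handling.

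If everyone agrees, run a threefold dilution series around your usual dose in three independent runs, analysing plates as replicates and runs as blocks. You may be working near the inhibitory threshold, or chasing an effect smaller than the noise.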